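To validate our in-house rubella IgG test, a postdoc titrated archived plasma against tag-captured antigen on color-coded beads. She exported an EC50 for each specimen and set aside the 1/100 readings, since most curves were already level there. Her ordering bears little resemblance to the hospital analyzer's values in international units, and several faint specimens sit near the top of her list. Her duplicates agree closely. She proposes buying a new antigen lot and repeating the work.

She should reanalyze her data before ordering anything. Faint specimens with high ranks are what one expects when EC50 is applied to curves of unequal height. In the model

signal = Bottom + (Top − Bottom) / (1 + (d/EC50)^slope),

with d as the reciprocal dilution, dividing the whole curve by a hundred changes Top and Bottom but leaves EC50 untouched. Plasma plateaus can differ by that much and more, so the readings she set aside may be among her most useful.

I recommend the following sequence.

1. Confirm that the panel includes low and high responses, that the dilutions are broad enough (for instance, eight fourfold dilutions starting at 1/25), and that each well contained beads without antigen. Repeat only what falls short.
2. View the curves together on their original scale. If their tops are far apart, neither normalize them nor constrain them to one Top. If they share a top and differ mainly in position, EC50 was a fair choice and the disagreement needs another explanation.
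3. Remove the control-bead background and take the area under each curve, keeping the log-dilution window constant.
4. Restore the 1/100 data and express them as log(antigen signal / control signal). Verify that this dilution is both precise and near maximal. Going more concentrated invites noise and prozone effects.
5. Include a dilution series of pooled positive plasma on each plate from now on, to monitor drift and permit calibration to a reference preparation.
6. Plot all three measures against the hospital values and obtain Spearman coefficients. Where high specimens crowd against a single bead or detector limit, read them at a greater dilution. Should the one-dilution score equal the area in performance, she can stop titrating routinely.

Why plateaus differ is not known, and experience with these readouts comes from a single setting, so her own comparison must settle the choice. Even with good rank agreement, she should call the test semiquantitative until she has shown how its signal relates to concentration.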